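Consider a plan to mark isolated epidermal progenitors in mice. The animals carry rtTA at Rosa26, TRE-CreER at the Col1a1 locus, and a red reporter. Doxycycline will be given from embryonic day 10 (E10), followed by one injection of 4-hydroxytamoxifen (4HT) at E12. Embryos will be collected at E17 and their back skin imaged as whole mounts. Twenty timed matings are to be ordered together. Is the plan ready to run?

Tamoxifen compounds can disrupt delivery, but that common objection doesn't apply when embryos are collected before birth.

The weaker point is the interval between conception and first induction. A regulated promoter that spends early development inactive is not guaranteed to stay available. It can lose responsiveness, probably by acquiring a silent epigenetic state, and later steps that need its product then fail.

Here TRE-CreER is uninduced for ten days. If it closes down during that time, the skin will have little recombinase when 4HT arrives. Labeling will fall short or vanish, all twenty matings may be wasted, and the fault will seem to lie with the injection.

The known case is the retina with both components at Rosa26. There, sparse labeling needs doxycycline from E2–E4 even though recombination is triggered at E10–E12. Beginning after about E5 gives few or no cells, and increasing 4HT does not compensate. Neither the locus nor the tissue is the same here, so this deadline is a guide for a pilot.

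Before placing the full order, assign a few plugged females to an E3 start and a few to E10. Give both 1 mg/mL doxycycline in water through E13, with the same 4HT injection, and add doxycycline-only controls. If both schedules label adequately, the original can stand. If only E3 does, use it for the main experiment and tune the density with 4HT.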